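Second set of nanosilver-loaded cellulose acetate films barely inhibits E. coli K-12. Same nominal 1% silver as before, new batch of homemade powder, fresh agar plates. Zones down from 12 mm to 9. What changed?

My best bet is that the new powder contains less silver per gram, so your nominal 1% is really lower. The plates changed too, though, and they alone can account for 3 mm.

The quickest test is to put equal-sized discs of old and new film on the same plates, in triplicate, with a silver-free film as a control. If the old film still gives 12 mm and the new gives 9, look at the powder or casting. If they match, blame the assay. With no old film left, recast from both powders side by side.

These are the causes I'd consider, in order:

1. The powder carries more stabilizer or salt. If you reduce with borohydride and collect with acetone, sodium borate can come down with the particles, even through repeated water/acetone washes. Assay both powders and films by ICP or AA after nitric acid digestion, avoiding hydrochloric acid, and dose by measured silver. TGA gives only an upper limit because salts stay in the residue. High conductivity in a water dispersion points to salts, which dialysis will remove.
2. The plates or inoculum differ. Deeper agar, a heavier lawn, or more chloride can all shrink silver zones. Use one lot of Mueller-Hinton agar poured 4 mm deep, a 0.5 McFarland inoculum, and 16 to 18 hours at 35 °C.
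3. The new particles release silver more slowly. Larger or clumped particles have less exposed surface, so look for a broader, red-shifted absorbance peak or specks in the film. Sonicate the powder in the casting solvent before adding polymer. Fresh powder may also carry less of the surface oxide that supplies ions quickly.
4. The films dried differently. A denser film admits less water, so match thickness, solvent, humidity and drying time.

If silver contents match and the gap persists, compare silver release after a 24-hour soak in deionized water. Before rejecting the films, run a contact test with viable counts, such as ISO 22196. Zones only reflect silver that diffuses out, and a film with a small zone can still kill well on contact.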